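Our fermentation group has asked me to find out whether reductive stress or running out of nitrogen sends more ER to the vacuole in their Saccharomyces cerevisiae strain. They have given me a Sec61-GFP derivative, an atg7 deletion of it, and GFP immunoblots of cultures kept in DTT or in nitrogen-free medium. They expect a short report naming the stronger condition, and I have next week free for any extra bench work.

My first impulse is to divide free GFP by the sum of both bands. But that only registers ER that has been digested, and 8 mM DTT can block vacuolar protease activity in this species. A vacuole full of intact reporter would score as empty. I could name the wrong condition, and another cleavage reporter would repeat the mistake.

Could I count autophagosomes? That is useful in fission yeast, but in budding yeast DTT produces ER whorls that enter the vacuole directly, without Atg1, Atg7, Atg8 or Atg16. I would shortchange DTT again. I need to see what arrives, and GFP glows whether it has been cut or not.

1. I'll introduce a red marker for the vacuole lumen, such as carboxypeptidase Y fused to mCherry.
2. I'll divide independent cultures among no treatment, 10 mM DTT and nitrogen-free medium, sampling them together, initially at 12 hours.
3. I'll image with fixed settings, outline each cell and its vacuoles, and subtract background.
4. I'll calculate delivery as vacuolar GFP / whole-cell GFP, less the same ratio in untreated cells. This will decide the order.
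5. I'll blot matching samples and list the results separately as processing. Starvation-induced turnover should need Atg7, but I won't dismiss delivery under DTT because it continues in the deletion.

The fluorescence ratio hasn't been validated, and GFP brightness depends on vacuolar pH, which might differ between my flasks. If the call is close, I'll check it by looking for ER membranes inside vacuoles by electron microscopy.

Should DTT show more delivery with less cleavage, I'll suspect impaired degradation. There is no established factor for correcting the old blots, so weaker cleavage under DTT would by itself leave the question open. My report will also specify the dose and time, since either condition might lead at others.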